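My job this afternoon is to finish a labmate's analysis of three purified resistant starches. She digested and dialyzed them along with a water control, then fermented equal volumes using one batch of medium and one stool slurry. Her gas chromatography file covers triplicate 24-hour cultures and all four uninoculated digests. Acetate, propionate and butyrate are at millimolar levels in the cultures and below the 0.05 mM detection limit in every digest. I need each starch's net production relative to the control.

Could any starch have had a head start? That happens when a digest keeps some acid through dialysis, so that its culture begins above the control and the final gap overstates production. Here, though, each digest was assayed, and none held detectable amounts of these three acids. Whatever the medium and slurry supplied was shared by all the bottles, so they began effectively level.

Ordinary endpoint subtraction is therefore sound. I will subtract the mean control concentration from each starch's mean, acid by acid, and report the differences with their uncertainty.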